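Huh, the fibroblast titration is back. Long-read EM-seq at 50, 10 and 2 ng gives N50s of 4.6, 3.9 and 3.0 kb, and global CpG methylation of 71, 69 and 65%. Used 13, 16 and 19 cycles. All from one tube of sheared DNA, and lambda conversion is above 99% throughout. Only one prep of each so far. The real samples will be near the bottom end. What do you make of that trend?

My best bet is amplification bias that grows as input falls. Extra cycles favour shorter molecules, which explains the N50s, and can shift methylation by changing which regions are represented. Fewer starting molecules add sampling noise. With one prep each, the length trend is believable, but the six-point methylation drop is provisional, and input is confounded with cycle number.

The other candidate is incomplete protection of methylated cytosines. Lambda can't show that, so check methylated pUC19 if you included it. It should stay above roughly 96%. If it falls with input, use fresh Fe(II) and TET2 buffer.

First, deduplicate and compare methylation at CpGs covered in all three libraries, using reads of similar length. If the gap closes, it's mostly representation. If it persists with good pUC19, suspect preferential amplification of less methylated molecules.

Then run triplicates at 2 and 10 ng, plus a 2 ng equivalent of converted 50 ng material amplified for 19 cycles. If that aliquot also drifts, work on the PCR, using qPCR to stop before plateau. If it doesn't, look at losses and chemistry upstream, starting with low-bind tubes and longer bead elutions.

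If you denature in 20% formamide at 85°C, add a 2 ng set using 6.6 µL eluate plus 13.4 µL formamide at 80°C for 10 minutes, then chill and deaminate directly. Less heat probably spares long strands, so you may need fewer cycles. Check yield, N50 and duplicates at matched depth.

A 3 kb N50 from 2 ng is usable. Just match input and cycles across the real samples, because a shift this size could pass for biology.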